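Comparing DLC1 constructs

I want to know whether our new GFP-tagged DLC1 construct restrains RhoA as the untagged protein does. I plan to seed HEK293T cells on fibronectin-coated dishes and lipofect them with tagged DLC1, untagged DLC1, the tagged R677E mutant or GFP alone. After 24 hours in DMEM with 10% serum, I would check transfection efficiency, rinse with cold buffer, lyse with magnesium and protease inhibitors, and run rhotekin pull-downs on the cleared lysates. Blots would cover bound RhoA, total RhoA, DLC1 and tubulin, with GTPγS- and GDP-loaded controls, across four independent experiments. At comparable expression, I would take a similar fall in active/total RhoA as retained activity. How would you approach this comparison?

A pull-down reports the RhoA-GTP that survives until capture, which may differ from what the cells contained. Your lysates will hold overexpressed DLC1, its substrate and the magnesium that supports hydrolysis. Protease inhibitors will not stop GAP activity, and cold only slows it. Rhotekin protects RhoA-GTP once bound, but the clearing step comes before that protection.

Is that interval likely to decide the result? Hydrolysis in the tube becomes serious when lysates warm up or stand for long before capture, and it can then erase the signal even in controls. You are chilling the cells before lysis, extraction greatly dilutes both enzyme and substrate, and the usual quick, cold clearing leaves little time for a slowed reaction. Both forms of DLC1 also receive identical handling, so I see no reason to alter the assay.

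Would a real fall be visible in a whole-cell lysate? It could be hidden if few cells were transfected, or if DLC1 acted on only a small local pool of RhoA. HEK293T cells transfect well, you are checking efficiency, and serum should supply enough baseline activity. Above all, untagged DLC1 shows directly whether the assay detects inhibition in these cells. R677E ties any fall to GAP activity, while the blots account for differences in DLC1 and total RhoA.

I would run the four experiments as planned. A similar fall with both constructs, absent with R677E, would support retained activity at that expression level.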